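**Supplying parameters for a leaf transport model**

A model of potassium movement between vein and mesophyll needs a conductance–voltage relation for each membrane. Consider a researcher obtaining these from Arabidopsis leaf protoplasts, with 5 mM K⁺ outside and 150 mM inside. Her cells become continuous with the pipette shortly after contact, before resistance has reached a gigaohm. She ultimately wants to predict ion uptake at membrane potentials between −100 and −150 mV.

Although the model concerns negative voltages, the cells should visit them only briefly. Protoplasts that open this early often respond to a sustained negative hold with ever larger inward current and are then lost. Entering that current into a model would exaggerate uptake.

She should therefore set a 0 mV command before contact and wait for the current to fall to a plateau, generally within ten minutes. After checking access and input resistance with small steps, she can apply one-second pulses from +120 to −160 mV, separated by 20–30 seconds at zero.

Channels remain open at this hold, which rules out ordinary leak subtraction. Instead, a 30 ms ramp from +70 to −70 mV after each pulse gives conductance from its slope, provided it is linear. A Boltzmann fit against junction-corrected voltage, with a constant background, isolates the gated part. The ramps' crossing point supplies the reversal potential, which may differ considerably from that of K⁺.

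This practice rests on one laboratory's work with protamine-coated pipettes, so she should confirm stability in her own preparation.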